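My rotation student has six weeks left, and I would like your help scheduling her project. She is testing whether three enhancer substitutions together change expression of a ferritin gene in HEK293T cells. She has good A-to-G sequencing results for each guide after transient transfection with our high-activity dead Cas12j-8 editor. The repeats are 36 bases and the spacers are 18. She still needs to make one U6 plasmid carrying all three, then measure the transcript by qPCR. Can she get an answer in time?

Probably, and the best way to protect her time is to clone the simplest array first. It would be natural to spend the opening weeks assembling tRNA or ribozyme versions, reasoning that a dead RuvC site cannot process the transcript. That holds for purified Cas12j. In HEK293T cells, though, your kind of editor does about as well with three guides joined by their own repeats as with each alone, and it keeps editing without an HDV ribozyme at the end.

In week one, she should order an insert reading repeat, first spacer, repeat, second spacer, repeat, third spacer, terminator. Copy the parts from her working guides. It needs 3 × (36 + 18) bases and about seven more to start and stop transcription, so 169 plus cloning ends. Keep the high-activity protein, since wild-type editors perform poorly.

In week two, she should clone it behind U6 and verify it by sequencing.

In week three, she should transfect the array, the three individual guides and a three-plasmid mix in replicate, along with a non-targeting control. Every well gets equal editor and equal total guide DNA. Have her collect both DNA and RNA.

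In week four, she should sequence the targets and divide the array's editing by each control's at the matching base. Do not skip this, because experience with these arrays is limited and their mechanism is unknown. If the array is within replicate variation of the mix, she proceeds. If both lag behind individual guides, investigate guide dose or competition for editor. If just the array lags, reasonable but unproven options are reordered spacers, a final repeat or a 3′ ribozyme, with internal processing elements held until last.

That leaves weeks five and six for qPCR on the saved RNA and an independent repeat. Should the array need rebuilding, RNA from the mixed-plasmid wells can still give her a first answer.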